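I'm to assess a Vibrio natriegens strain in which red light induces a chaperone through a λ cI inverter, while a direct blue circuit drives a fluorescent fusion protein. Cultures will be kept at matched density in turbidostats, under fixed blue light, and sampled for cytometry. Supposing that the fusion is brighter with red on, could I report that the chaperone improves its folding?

People will ask about growth phase, but the turbidostats keep both groups growing at the same density.

What bothers me is that the switch changes two proteins at once. An inverted output rises only because its repressor falls, so a benefit credited to the output could come from losing the repressor.

My no-chaperone baseline is also my high-cI condition. If cI depresses the fusion, I'd overstate the chaperone's benefit, or invent one. I might even argue that the gain was especially convincing because it overcame the added burden.

Yet in E. coli, a cI inverter with its output off can lower a partner lacking any designed cI target, so induction brightens the partner despite the load. The mechanism is unknown, and in this host it's just a suspicion.

Before claiming anything about folding, I'll mark each condition by expected cI and test an inverter-free version. There the chaperone will be on without red, so a real benefit should switch to that condition. Its output may be much weaker, though, which makes a flat result ambiguous. I'll therefore also keep the inverter and delete the chaperone gene. If red still brightens the fusion just as much, I can't credit the chaperone.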